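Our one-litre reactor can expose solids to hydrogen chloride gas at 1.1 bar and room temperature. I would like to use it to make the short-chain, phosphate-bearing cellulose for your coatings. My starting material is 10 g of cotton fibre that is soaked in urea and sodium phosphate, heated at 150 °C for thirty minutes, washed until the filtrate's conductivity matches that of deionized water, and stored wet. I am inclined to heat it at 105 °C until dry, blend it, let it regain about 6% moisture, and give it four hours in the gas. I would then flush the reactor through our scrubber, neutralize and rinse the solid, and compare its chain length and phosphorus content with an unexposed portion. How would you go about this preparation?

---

Drying at 105 °C can close cellulose pores and encourage some phosphate crosslinking, but your fibre has already been cured at 150 °C, so the additional change should be modest. Hydrogen chloride is also small enough to penetrate dried cotton, and your thorough washing has removed the free urea and salts that would otherwise take up acid.

Six percent moisture sounds low for hydrolysis, but it gives you about 0.6 g of water, or 33 mmol, against roughly 60 mmol of glucose units. Cutting one bond in every hundred consumes only 0.6 mmol. That thin water layer becomes concentrated hydrochloric acid, which attacks the disordered regions, so four hours is reasonable. Using the fibre wet would demand much more gas to reach the same strength.

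The bound phosphate does consume some acid, because its sodium or ammonium counterions become chlorides. One litre of pure gas at 1.1 bar holds about 44 mmol. If your fibre carries 1 to 2 mmol of counterions per gram, they take 10 to 20 mmol, and saturating the water takes about 12 more. Even a single filling would therefore leave an excess, although the pressure would fall considerably and a more heavily substituted fibre would narrow the margin. Maintaining your stated pressure removes that limit.

Losing the phosphate is the remaining concern. Phosphate monoesters hydrolyse very slowly in acid at room temperature, so the backbone should break well before they do. Some phosphorus may leave as condensed phosphates split or small soluble fragments rinse away, and your comparison with the unexposed portion will measure that loss.

I would prepare it as you describe, keeping the hydrogen chloride at 1.1 bar as the fibre absorbs it, then flushing through the scrubber, neutralizing and rinsing. I am reasonably confident that you will obtain much shorter chains that still carry useful phosphate for the coatings.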